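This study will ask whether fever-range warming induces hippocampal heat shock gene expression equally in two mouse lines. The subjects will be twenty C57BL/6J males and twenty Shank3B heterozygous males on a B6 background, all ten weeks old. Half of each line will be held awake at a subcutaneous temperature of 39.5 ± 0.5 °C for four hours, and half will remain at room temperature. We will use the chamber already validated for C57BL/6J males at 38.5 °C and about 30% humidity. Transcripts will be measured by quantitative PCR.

A comparison of induction requires both lines to reach the same body temperature. Where a strain heats more readily, as C58/J does in reaching 39.5 °C at a setting of 33.5 °C, the standard program can overheat it and distort the comparison. An uncharacterised strain would accordingly need a preliminary run in cooler air. The line specified here is Shank3B heterozygous on B6, and these males attain and maintain the target at the same 38.5 °C as C57BL/6J males. No strain-specific adjustment is needed.

The study will proceed as follows.

1. Mice will be randomised to heating or control within each line, with both lines represented in every session.
2. Transponders will be placed under the skin at least three days beforehand. A removal temperature will be agreed with the veterinarian.
3. Heated animals will spend four hours at 38.5 °C and about 30% humidity. All mice will be scanned every 20 minutes.
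4. Under the care routine we have chosen, both heated and control mice will receive 0.5 ml of saline at zero, two and four hours.
5. The chamber will then spend 20 minutes at each of 32 °C, 28 °C, 23 °C and room temperature. Tissue will be collected at a fixed interval afterwards, with controls matched for time of day.
6. Body temperature traces and any early removals will be reported by group, together with the chamber conditions.
7. For each transcript, we will calculate ΔCt as its Ct minus the mean Ct of reference genes that are stable under heating. We will model ΔCt with terms for line, heating, their interaction and session, and report the interaction with its 95% confidence interval.

We will retain the common 38.5 °C setting and interpret the interaction as the difference between lines in their response to equivalent warming.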